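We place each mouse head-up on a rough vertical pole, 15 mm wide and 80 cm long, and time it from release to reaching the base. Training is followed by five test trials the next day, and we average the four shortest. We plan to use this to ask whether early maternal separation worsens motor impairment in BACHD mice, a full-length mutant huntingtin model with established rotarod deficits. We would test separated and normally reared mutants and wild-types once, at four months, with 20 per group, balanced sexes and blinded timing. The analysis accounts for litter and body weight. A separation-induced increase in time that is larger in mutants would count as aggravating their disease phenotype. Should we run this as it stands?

Your design covers several real concerns. BACHD mice are heavy, but you account for weight. Separation is applied to litters, which you also model, and blinding protects the timing. Separated wild-types allow you to subtract a general effect of separation on willingness to move.

The remaining issue is what happens between release and the base. A mouse can turn and climb down under control, but it can also pause, descend sideways or backward, slide, or fall. All of these end at the base. Poor coordination may lengthen a controlled descent, yet it shortens the time when the animal loses its grip. A rough surface helps, but does not guarantee that a heavy, impaired mouse can hold on for 80 cm. Nor does the rotarod deficit settle the direction, since it shows that these mice come off an apparatus sooner.

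Averaging the four shortest trials compounds the risk, because it keeps slides and falls while potentially discarding the most controlled descent. If separation worsens the disease, separated mutants could therefore be faster, or a mixture of slow climbs and quick slides could average to no change. Results differ between labs on whether impaired mice actually finish sooner. Conversely, longer hesitation at the top could reflect an anxiety response peculiar to separated mutants and be counted as motor decline. Neither weight adjustment nor more animals can recover these distinctions from total time.

I would not run it with the present scoring. Keep the groups and apparatus, but film every trial and score turning, pauses and active descent separately, with slides, falls and failures to turn defined in advance as failed trials. Then analyze all five trials, testing the genotype-by-separation interaction on a score that ranks failures as worst and controlled descents by their active descent time.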